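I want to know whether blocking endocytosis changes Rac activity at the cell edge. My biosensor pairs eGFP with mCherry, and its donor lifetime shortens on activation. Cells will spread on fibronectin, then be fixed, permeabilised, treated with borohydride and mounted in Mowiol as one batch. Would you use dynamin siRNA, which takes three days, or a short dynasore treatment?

People often worry that fixation and mounting shift lifetimes, but processing everything together gives your groups a common baseline.

The bigger issue is that one option introduces a small molecule into only one side of a fluorescence comparison. Anything that shines in the detection band becomes part of the result, so a treatment can seem to act simply by being present. Flow cytometrists see this with the inhibitor trans-Ned 19, whose glow can make reporter-negative cells score as green positives. For you, fast-decaying drug light would shorten the measured lifetime and read as Rac activation, especially at thin edges with little sensor.

Choose siRNA. Dynasore is itself fluorescent across green and red channels. It can remain after fixation, permeabilisation, borohydride and rinsing, spread through the mountant, and take eGFP from roughly 2.0 ns to an apparent 0.7 ns. Those figures rest on limited evidence, but a much smaller shift would still mislead you. Giving donor-only cells the same dose is no dependable correction, since their ratio of drug light to donor light will differ from the sensor's.

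If you later need an acute block, test the inhibitor first. Take cell-free wells, untransfected cells and donor-only cells through to mounting, with drug or vehicle, and examine both channels before any masking. Haze between cells or a shorter donor lifetime is your warning. Cross-check activation with acceptor anisotropy too: real FRET lowers it, whereas dynasore can push it towards 0.4.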